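It is easy to read "previous fracture: yes" in the Canadian FRAX risk calculator as covering a patient's history. But that box merges one old break with several, so people with multiple fractures receive too low an estimate of their future risk.

Merging also misleads in the inner ear. When a hair cell stops sensing movement, its calcium dye fades, except near the top, where dye is probably trapped. A whole-cell value understates the fading. One number for unlike parts softens the extreme part.

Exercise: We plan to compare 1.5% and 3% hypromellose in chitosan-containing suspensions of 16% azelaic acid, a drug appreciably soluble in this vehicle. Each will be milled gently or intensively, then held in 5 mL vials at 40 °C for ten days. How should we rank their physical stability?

Solution: Mean size by light scattering would be another merged figure. Ordinary nanoparticles resemble the lower-risk patients or the steady glow, and rare enlarged crystals are the extreme part, so stability would be overrated. Fracture estimates can be corrected with a multiplier, but none is available for crystals that probably escape sampling altogether.

Needles can develop while Z-average, polydispersity, zeta potential and redispersibility remain satisfactory, and intensively milled batches may be most susceptible, especially in heat. Put all four under a microscope at 200× and 500×, undiluted and redispersed, on days zero and ten. Any needle exceeding 2 µm disqualifies a batch. Rank what remains, and confirm with independent preparations.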